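**Handout: Interpreting signal at a distance**

Someone tracking injected cells by PET would naturally assume that radioactive bone contains those cells. But dying cells shed their radioactive metal label, which circulates and lodges in the skeleton. The scan consequently exaggerates how many cells went there.

Red muscle fibres can likewise mislead in zebrafish. When red precursor cells are killed and the muscle is wounded, existing fibres can turn red temporarily, probably by absorbing liberated protein, without any precursor joining them. In each case, the marker can turn up without its original owner.

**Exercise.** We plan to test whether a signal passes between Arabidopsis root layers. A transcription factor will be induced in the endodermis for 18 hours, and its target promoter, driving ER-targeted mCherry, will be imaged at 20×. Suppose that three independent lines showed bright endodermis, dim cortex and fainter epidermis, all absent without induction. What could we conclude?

**Solution.** The endodermis holds the label, as the injected cells did, and the outer layers could collect it, as bone does. We could conclude that the reporter responds, but claiming an intercellular signal might mistake movement of the reporter for movement of a regulator. No cell need die here, since plasmodesmata offer a route.

An ER-targeted construct can also yield free mCherry, whose spread produces a reproducible gradient indistinguishable by intensity from graded transcription. Reimage the outer layers at high magnification, in thin sections through nuclei, with their own exposure. Fluorescence filling nuclei and cytoplasm, in contrast to ER signal in the endodermis, points to mobile mCherry. Claim activation only in cells with a clear ER network, and confirm it by RNA in situ hybridization.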